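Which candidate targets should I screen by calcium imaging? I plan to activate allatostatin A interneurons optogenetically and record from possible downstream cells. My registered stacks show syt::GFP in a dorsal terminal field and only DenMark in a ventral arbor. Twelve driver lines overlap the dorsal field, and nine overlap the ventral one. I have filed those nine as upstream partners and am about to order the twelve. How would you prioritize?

The usual shortcut is to seek targets wherever they overlap syt::GFP, but that can discard real synaptic partners of a peptidergic cell. The reporter may mostly mark dense-core vesicles and leave clear-vesicle synapses undetected. Your dorsal signal could reflect stored peptide, so it gives no assurance that ventral outputs would be visible.

Keep all nine ventral lines eligible while you rebuild the output map. Image nsyb::GFP with allatostatin A staining, and assign branches using single-cell clones. If the ventral arbor has nsyb::GFP puncta but lacks peptide, screen its neighbors as candidates for classical transmission, remembering that they could also be upstream. If it lacks both vesicle reporters, move them down the list. Around peptide-rich varicosities, include nearby cells without direct contact, because peptide release is often non-synaptic.

Before publishing a direct ventral connection, look for presynaptic clear vesicle clusters facing postsynaptic thickenings by serial immunogold electron microscopy. How widely this reporter bias applies is unknown, but a screen restricted to dorsal partners could never expose it.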